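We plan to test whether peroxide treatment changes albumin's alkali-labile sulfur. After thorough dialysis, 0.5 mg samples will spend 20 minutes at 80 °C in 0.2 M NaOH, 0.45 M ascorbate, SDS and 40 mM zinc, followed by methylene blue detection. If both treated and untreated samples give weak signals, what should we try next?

Leftover peroxide is the natural suspect, but it couldn't explain weak colour in your untreated samples. Look instead at what both groups receive in bulk, since an accessory ingredient in great excess can obstruct the chemistry it accompanies. Benzoate, added only to preserve mouthwash, blunts its positively charged antiseptic, probably by associating with it.

Your counterpart is ascorbate. For reasons not yet understood, it sharply reduces albumin's sulfide yield in NaOH at 80 °C, so a real peroxide effect could disappear into the noise.

Omit it from the start, as no reductant is needed to liberate the sulfide. Digest both groups with only 0.12 M SDS, about 40 mM zinc acetate and 0.2 M trisodium phosphate, which gives tighter replicates than NaOH. Increase the heating to 45 minutes at 95 °C, and confirm that untreated albumin gives around 270 µmol/g.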